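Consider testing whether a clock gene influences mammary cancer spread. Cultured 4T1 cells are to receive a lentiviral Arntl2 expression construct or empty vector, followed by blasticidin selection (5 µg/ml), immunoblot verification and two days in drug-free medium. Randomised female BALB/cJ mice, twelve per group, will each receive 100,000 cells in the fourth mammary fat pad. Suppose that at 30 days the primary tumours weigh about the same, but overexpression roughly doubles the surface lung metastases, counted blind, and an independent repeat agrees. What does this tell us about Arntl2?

Raising Arntl2 in these tumour cells promotes their spread to the lung, roughly doubling visible metastases without appreciably changing primary tumour growth.

The similar tumour weights mean that the extra nodules are not simply the product of larger tumours. Randomisation, blind counting and an agreeing repeat make chance or scoring bias unlikely, and the empty vector accounts for transduction and blasticidin exposure.

One might wonder whether life in culture has changed 4T1 cells enough to produce a misleading effect. However, both groups share that history, so it cannot by itself create the difference between them. To reverse the gene's effect relative to a spontaneous tumour, culture would have had to rewire the particular pathways through which Arntl2 acts, and nothing here suggests that. These cells also had to form a mammary tumour and spread from it in mice with intact immunity.

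Arntl2 therefore behaves as a metastasis promoter in this model, acting somewhere between escape from the primary tumour and outgrowth in the lung.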